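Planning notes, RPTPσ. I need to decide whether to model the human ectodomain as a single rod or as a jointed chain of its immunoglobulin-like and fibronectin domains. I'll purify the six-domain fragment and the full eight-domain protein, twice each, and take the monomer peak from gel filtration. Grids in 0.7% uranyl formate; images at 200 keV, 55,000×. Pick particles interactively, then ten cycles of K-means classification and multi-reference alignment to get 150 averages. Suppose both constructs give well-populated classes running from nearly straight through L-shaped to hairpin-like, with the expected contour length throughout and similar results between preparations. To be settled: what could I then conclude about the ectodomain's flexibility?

The first thing to weigh is whether the grid could create those shapes. Uranyl formate is acidic, and adsorption and drying can flatten a thin protein or push on its joints. To mislead you, though, these would have to fold a rigid rod into L shapes and hairpins in a large fraction of molecules, while leaving its length intact. Uranyl stain fixes proteins rapidly, and severe damage would tend to give collapsed or irregular particles that average poorly. Well-populated, full-length classes are much more easily explained by existing joints. The surface may favour certain angles, but it is unlikely to have invented the whole range.

Another possibility is that one rigid, bent molecule looks different from different directions. An L seen edge-on can appear straight, but it would generally also look shorter, and elongated molecules mostly lie flat on carbon. Finding the expected contour length from straight through to hairpin argues strongly against this. Together with your monomer peak, it also makes fragments or paired molecules poor explanations. Interactive picking and classification could skew the class populations, but would hardly produce such different outlines if the same shapes are visible in the raw particles.

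You could therefore conclude that the ectodomain is flexible and can adopt widely different conformations, and you should model it as a jointed chain of fairly rigid domains. Seeing this in the six-domain fragment shows that substantial bending does not require the two additional domains. It does not mean that every junction is a hinge, so keep closely packed pairs such as Ig1 and Ig2 as a unit, and assign individual hinges only where the averages resolve them. The class populations should not be used as solution probabilities, and the images will not tell you how quickly the shapes interconvert or which predominates on a cell.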